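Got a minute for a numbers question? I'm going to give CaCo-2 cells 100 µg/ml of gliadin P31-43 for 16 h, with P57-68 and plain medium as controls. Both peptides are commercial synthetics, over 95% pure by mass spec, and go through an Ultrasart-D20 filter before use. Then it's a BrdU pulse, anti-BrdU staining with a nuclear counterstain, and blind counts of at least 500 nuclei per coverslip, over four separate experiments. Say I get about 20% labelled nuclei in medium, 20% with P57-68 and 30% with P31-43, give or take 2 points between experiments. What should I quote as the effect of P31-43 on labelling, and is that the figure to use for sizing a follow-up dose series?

Let's follow the peptide from vial to nucleus. Purity by mass spec says nothing about endotoxin, so we might worry that lipopolysaccharide comes along and drives proliferation. But the Ultrasart-D20 is an endotoxin-removing ultrafilter with a cutoff of about 20 kDa, which holds back lipopolysaccharide aggregates. CaCo-2 cells also respond weakly to it, and the identically treated P57-68 matches medium. We would need substantial contamination, specific to one peptide, surviving filtration and stimulating poorly responsive cells. That is unlikely.

Could we leave the peptide behind too? At about 1.5 kDa it should pass, although some could adsorb or be retained as aggregates. It is also proline-rich and fairly resistant to digestion. Any loss would make the real dose lower than the nominal one without creating an effect, and a quick absorbance check on the filtrate would confirm the concentration.

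At the coverslip, we count the fraction of nuclei making DNA during the pulse. With 500 nuclei, sampling error is roughly 2 points, so your scatter is about what we would expect, and a 10-point difference stands well clear of it.

So we quote a rise from 20% to 30% BrdU-positive nuclei, which is 10 percentage points or 1.5-fold, at 100 µg/ml for 16 h, with no change for P57-68. Taking 2 points as the standard deviation, the 95% interval is roughly 6 to 14 points, and we calculate the real one from the four paired differences. Yes, that is the figure to anchor the dose series, as the expected effect at this dose. Lower doses will probably give less, so we size for the smallest step we care about. Roughly five experiments would detect 5 points at 80% power, and about nine would detect 3 points.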